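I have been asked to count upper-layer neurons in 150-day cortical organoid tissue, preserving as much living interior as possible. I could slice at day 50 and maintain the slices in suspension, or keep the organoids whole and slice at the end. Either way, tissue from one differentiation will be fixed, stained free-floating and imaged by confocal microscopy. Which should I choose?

Batch variation is the obvious worry, but everything comes from one differentiation.

What makes me pause is the long hold before measurement, since cells keep the marks of earlier conditions. Haemophilus bacteria started on little heme can later give erratic RNA while still looking healthy, probably because their reserves run short. For organoid slices, days of floating can mean failure to attach to coated glass, which is why outgrowth work calls for same-day cutting.

That loss only matters if living slices must grip something. Mine may well become less adhesive, but they go straight from suspension into fixative, so detachment cannot remove any from my count. Early slicing, meanwhile, does limit necrosis. I will cut at day 50, keep the slices floating and fix at day 150.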